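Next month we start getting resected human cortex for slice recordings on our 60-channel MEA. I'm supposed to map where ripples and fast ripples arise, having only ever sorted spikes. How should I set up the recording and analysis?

The main change from spike sorting is to keep the low frequencies. Save raw data at 10 to 25 kHz, with the hardware high-pass at 1 Hz or below.

Transport tissue in ice-cold, carbogenated cutting solution, cut 400 µm slices spanning pia to white matter, and allow at least an hour's recovery, ideally at interface. Record at 34 to 36 °C with 5 to 6 mL/min perfusion, since oscillations need plenty of oxygen. Perforated arrays help. A 200 µm pitch covers only part of the cortical depth, so use 500 µm for all layers, and photograph the slice's position.

Record 20 minutes of baseline. If slices are quiet, try 8 mM potassium with 0.25 mM magnesium, or 100 µM 4-AP, and analyze each condition separately.

Downsample to 5 kHz and apply zero-phase filters at 80 to 250 and 250 to 500 Hz. Start with envelope peaks 5 SD above quiet baseline and require four cycles. Spikes and sharp discharges ring when filtered, so insist on a visible raw oscillation and a distinct spectral peak, and use your sorting to flag single-unit bursts. Label each event by its peak in the unfiltered signal, searching from well below 80 Hz, because brief gamma bursts have broad spectra and can pass even a steep ripple filter. Count any peaking below 80 Hz separately as gamma.

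Map rate, amplitude and onset latency per electrode, confirming layers with NeuN staining. Consistently earliest onset is your best evidence of origin. Rehearse on rodent slices first, so you aren't fixing noise on human tissue.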